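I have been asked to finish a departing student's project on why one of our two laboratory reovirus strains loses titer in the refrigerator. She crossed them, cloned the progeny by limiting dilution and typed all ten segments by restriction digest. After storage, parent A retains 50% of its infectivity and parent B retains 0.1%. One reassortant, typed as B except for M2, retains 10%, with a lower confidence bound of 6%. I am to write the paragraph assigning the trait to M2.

On a log plot this clone sits near A, but how much stable virus would it take to put it there? Survival is additive, so f = (observed − low)/(high − low). Using the lower bound, I get (6 − 0.1)/(50 − 0.1), or about 12%. Limiting dilution can seed a well with several particles, and a digest could overlook a minority that large. I can dismiss this only if known parental mixtures show that our detection limit for each segment is clearly lower.

So I need all ten segments sequenced from the passage she stored, alongside our own parents. I will inspect the raw reads for both alleles at several sites along a segment. Clean Sanger traces would not settle it, since they generally reveal minorities only from about 15–25%.

Then I will plaque-purify again and genotype and store several subclones. Disagreement would suggest a mixture. Agreement still leaves any mutation their founder carried, so I will list differences from the parents and compare an independent cross and the reciprocal genotype.

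For now, my paragraph will say that the detected genotype implicates M2, with mixture and additional mutations unexcluded.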